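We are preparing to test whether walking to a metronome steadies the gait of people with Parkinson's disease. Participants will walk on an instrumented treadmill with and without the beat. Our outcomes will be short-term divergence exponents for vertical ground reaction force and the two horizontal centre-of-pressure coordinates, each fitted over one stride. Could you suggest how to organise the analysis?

Start by checking what one stride covers. For healthy walkers, it overshoots the rapid rise of vertical force, which lasts some 0.5–0.75 stride, and undershoots that of side-to-side centre of pressure, which lasts 1.5–2. The fore-aft rise is longer again. My own hunch is that slow drift along the belt stretches that one. Your patients may well have other timings.

Take a few participants, with and without the beat, and plot all three curves out to their plateaus. Overlay step and stride fits, and see how much modest changes in length alter the slopes.

Then try fitting between the first points at which each curve completes 10% and 90% of its climb from starting value to maximum. That is my best guess at a sensible definition, and it is unaffected by units. I would use it to follow each rise, without claiming superior reliability. Report the definition and curve length.

Keep one stride only if it lies within every rapid rise and gives steady slopes. Otherwise make the 10–90% fit primary and present the metronome effect both ways.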